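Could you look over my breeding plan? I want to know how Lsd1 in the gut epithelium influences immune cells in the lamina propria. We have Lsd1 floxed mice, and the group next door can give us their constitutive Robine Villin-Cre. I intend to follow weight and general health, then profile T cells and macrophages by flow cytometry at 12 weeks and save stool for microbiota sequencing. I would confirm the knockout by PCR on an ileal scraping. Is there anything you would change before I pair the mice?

Build the main cohort on a driver that deletes Lsd1 completely, and confirm that by staining. Villin-Cre JAX 021504 is a workable choice. Complete deletion with it causes poor weight gain from 2-4 weeks of age and diarrhea in most mice by 12 weeks. The constitutive Robine line can leave Lsd1 in 10-40% of the epithelium, and those knockouts look healthy when unchallenged, so your health readout could be a false negative. Whether patches also hide immune changes isn't established, but an unchanged profile in such mice could not rule out a role for epithelial Lsd1.

Here is what I would do.

1. Order by stock number, since several lines go by the name Villin-Cre. If adult deletion suits your question, the tamoxifen-inducible Robine Villin-CreERT2 is a separate line that deletes Lsd1 completely. It slows weight gain but gives diarrhea in only a minority.

2. Stain small intestine and colon for Lsd1 in the first knockouts and their Cre-negative littermates. Scan along the sections for groups of positive crypts. Your PCR would give a deletion band even with many of these present.

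3. If you find patches, treat those animals as partial knockouts. They are fine for local defects, such as Paneth cell loss in deleted crypts, but their good health says nothing about whether complete loss is harmless.

4. Results differ between labs, so check this in your colony. Raise small cohorts with your neighbors' line and JAX 021504 side by side, each with littermate controls, and compare weight and stool from 2 to 12 weeks. If only one shows a deficit, the choice matters, whatever the reason.

Note stool consistency for each sequencing sample, because diarrhea may confound the microbiota measurements. Once the sections show no Lsd1-positive crypts, expand that line for your flow cytometry.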